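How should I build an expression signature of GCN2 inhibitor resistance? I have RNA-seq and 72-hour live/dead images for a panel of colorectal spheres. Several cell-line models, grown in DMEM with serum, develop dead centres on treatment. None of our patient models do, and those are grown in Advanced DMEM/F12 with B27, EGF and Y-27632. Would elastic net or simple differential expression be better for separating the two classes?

Your patient models were all dosed in Y-27632, while your responders were not. That ROCK inhibitor can prevent the central death you are scoring, so either algorithm might learn from false labels.

Relabel first. Grow compact spheres, wash them, and give vehicle or inhibitor, both with and without Y-27632, for 72 hours. Verify that withdrawal leaves viability, size and compaction intact. Score centre and edge as integrated density − (object area × mean background), against the corresponding vehicle. A model killed only without the supplement belongs among your responders. Do check this directly, as the evidence is sparse and experience varies between labs.

Keep the medium rich, because compaction supplies the nutrient stress. Include a responsive TP53 wild-type control and genotype the panel. Killing seems to require functional TP53, so your signature could simply rediscover its loss.

Before accepting any remaining negative, show that the drug blocks starvation-induced ATF4. Do not assign classes by glutamine deprivation, which remains exploratory because both killing and protection are reported.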